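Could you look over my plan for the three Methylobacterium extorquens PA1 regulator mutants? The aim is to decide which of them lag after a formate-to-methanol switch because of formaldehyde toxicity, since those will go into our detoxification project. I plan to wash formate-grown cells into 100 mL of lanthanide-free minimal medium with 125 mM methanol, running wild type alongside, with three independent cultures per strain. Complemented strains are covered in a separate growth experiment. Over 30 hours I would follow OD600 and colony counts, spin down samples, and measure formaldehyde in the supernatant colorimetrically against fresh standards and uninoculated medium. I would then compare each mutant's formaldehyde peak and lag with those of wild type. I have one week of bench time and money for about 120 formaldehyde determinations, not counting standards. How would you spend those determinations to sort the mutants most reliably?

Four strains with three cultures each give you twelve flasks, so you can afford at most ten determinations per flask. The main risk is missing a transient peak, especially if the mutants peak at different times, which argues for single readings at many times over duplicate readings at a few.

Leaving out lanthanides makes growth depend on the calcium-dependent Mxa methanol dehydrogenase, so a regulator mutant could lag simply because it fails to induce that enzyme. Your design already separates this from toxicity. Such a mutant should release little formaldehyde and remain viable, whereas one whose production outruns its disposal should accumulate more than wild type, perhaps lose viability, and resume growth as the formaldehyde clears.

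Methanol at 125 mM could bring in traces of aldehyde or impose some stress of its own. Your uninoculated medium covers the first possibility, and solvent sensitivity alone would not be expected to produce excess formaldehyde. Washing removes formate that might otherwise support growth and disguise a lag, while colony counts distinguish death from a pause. That leaves the question of whether more formaldehyde outside means more inside. It need not. A mutant that sheds formaldehyde unusually readily could fill the medium, keep its own pool normal and lag for want of the lost carbon. No sampling schedule would distinguish its supernatant from that of a poisoned strain, and steady colony counts alone could not exclude arrest without killing. It is worth giving up some time points to see both pools.

I would sample all twelve cultures at five times spread through the lag, to give a transient peak a fair chance of showing, and assay both the supernatant and the lysed pellet each time. That uses your 120 determinations, with the medium blank run among the standards. Start with enough cells for the lysates to read above blank, and drain the pellets well so that medium is not counted as cell contents.

Take forward mutants with more formaldehyde per cell volume than wild type, most confidently where viability also falls. High release with a normal internal pool and stable viability would point away from toxicity.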